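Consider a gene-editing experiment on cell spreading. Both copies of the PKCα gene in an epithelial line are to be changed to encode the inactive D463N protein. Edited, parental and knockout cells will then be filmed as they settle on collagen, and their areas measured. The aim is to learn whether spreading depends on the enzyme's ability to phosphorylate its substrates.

Poor spreading in the edited line would not establish a need for catalysis. Equally inactive PKCα mutants behave differently when overexpressed in glioma cells, probably because they bind ATP unequally: D463H is regulated like wild type, whereas D463N responds sluggishly. Findings vary between laboratories, so check this in the epithelial line. Make both alleles, and compare them with parental cells at matched protein levels, keeping the knockout as the baseline. Base the conclusion chiefly on the mutant whose dephosphorylation, degradation and detergent partitioning after activation follow wild type.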